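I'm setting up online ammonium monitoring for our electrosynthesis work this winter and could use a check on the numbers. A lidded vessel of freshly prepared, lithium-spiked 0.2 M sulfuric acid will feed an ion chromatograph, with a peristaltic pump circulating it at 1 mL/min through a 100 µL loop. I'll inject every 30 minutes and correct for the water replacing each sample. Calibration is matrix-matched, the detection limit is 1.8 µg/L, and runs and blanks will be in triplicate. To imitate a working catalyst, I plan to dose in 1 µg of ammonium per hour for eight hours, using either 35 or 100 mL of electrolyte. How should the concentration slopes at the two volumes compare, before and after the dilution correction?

Your ideal slopes are the dosing rate divided by volume: 28.6 µg/L per hour in 35 mL and 10.0 in 100 mL. Even the larger volume gains 5 µg/L between injections, so you will be well clear of the 1.8 µg/L detection limit within the first hour.

Each injection replaces 0.1 mL of electrolyte with water, removing about 0.29% of the ammonium in the small volume and 0.10% in the large one. After sixteen injections, the lithium will have fallen by about 4.5% and 1.6%. Ammonium suffers only about half that loss because it arrives gradually. You should therefore add back the mass removed at each injection, since scaling by the full lithium decline would slightly overcorrect. The lithium gives you a check on the actual volume exchanged.

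The other thing worth sizing is ammonia from room air, since the acid will trap it and a steady uptake would resemble production. At a rough indoor level of 10 µg/m³, adding even a tenth of your dose would mean stripping about 10 litres of air every hour. A lidded vessel with a recirculating liquid loop should exchange far less, and even one litre per hour would add only about 1%. Fresh acid has had little time to accumulate ammonium, any starting contamination mainly shifts the intercept, and your blanks will show residual drift. I would not expect it to affect this comparison.

Before correction, expect average slopes of about 28.0 and 9.9 µg/L per hour, a ratio near 2.82, with barely perceptible downward curvature. After correction, expect 28.6 and 10.0, a ratio of 2.86, giving eight-hour increases of about 229 and 80 µg/L. Multiplying either corrected slope by its total volume, including the liquid in the tubing, should return 1 µg per hour.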